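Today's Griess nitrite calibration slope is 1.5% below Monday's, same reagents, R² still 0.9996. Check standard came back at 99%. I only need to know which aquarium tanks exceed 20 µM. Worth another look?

No, carry on. A 1.5% slope change is normal day-to-day variation, and the 99% check standard supports today's calibration. At 20 µM, the difference amounts to only 0.3 µM.

Use today's curve, and if a tank reads within about 1 µM of the cutoff, run it in duplicate or simply flag it.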